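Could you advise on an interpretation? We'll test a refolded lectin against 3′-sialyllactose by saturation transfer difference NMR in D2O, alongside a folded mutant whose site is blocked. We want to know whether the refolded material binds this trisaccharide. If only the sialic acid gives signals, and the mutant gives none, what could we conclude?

You would have a partly silent ligand, and silence is weak evidence when a readout needs more than the interaction itself. T cells, for instance, can kill a tumour while failing a test that requires them to divide. In your experiment, galactose could make an essential contact without placing any resolved proton close enough to register.

That may well happen, but it only misleads someone deciding which residues can be dropped. You are asking about the intact molecule, and a signal from any part shows that it visits the protein.

Go ahead as planned. You could conclude that the preparation contains lectin that binds 3′-sialyllactose, with the mutant supporting binding at the expected site.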